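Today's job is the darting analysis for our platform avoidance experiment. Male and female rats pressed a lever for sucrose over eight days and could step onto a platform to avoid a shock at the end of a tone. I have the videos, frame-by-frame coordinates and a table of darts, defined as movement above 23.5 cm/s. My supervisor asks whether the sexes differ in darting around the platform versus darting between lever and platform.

How much ground does a dart cover? At threshold speed, 300 ms is about 7 cm, which may be just the quickest piece of a crossing. A rat that eases off the lever and lunges at the end would be scored as platform-only. If one sex tends to lunge later, I could mistake that for a different route. So the essential job is to relabel each dart with its approach and finish included.

First I'll join fragments less than 0.8 s apart and save counts, speed and duration. Those measures stay tied to the unextended darts.

Next I'll pull coordinates from onset − 1 s to offset + 1 s and plot before, during and after in three colors. Each dart gets two labels, one for the fast part and one for the whole window, chosen from platform, lever, both and neither. Platform-only can include neutral floor, so even that label doesn't mean the rat stayed put.

Then I'll fit a multilevel multinomial model to each labeling, with log[P(category)/P(neither)] = sex × day + rat-specific intercept and day slope. A rare reference category can make coefficients misleading, so I'll contrast predicted probabilities.

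Support for exactly one second is thin. I'll see when dart-aligned speed settles to baseline, watch some clips, and rerun at 0.5 s and 2 s. Since extra time alone adds zone visits, I'll compare non-dart windows of equal length from the same rat, cue period and starting zone. I'll also flag windows containing shocks or other darts, and confirm that both sexes had identical chambers and platforms.

My supervisor will get both analyses. If a sex difference disappears with the wider window, it may only concern where the rats are fastest. Any claim that they run toward safety must also show lever before platform.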